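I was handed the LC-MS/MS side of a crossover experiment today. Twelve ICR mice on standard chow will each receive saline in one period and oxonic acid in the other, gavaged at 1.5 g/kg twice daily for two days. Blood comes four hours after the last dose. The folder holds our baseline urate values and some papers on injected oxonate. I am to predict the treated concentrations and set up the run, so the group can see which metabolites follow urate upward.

Before choosing standards, I need to ask whether urate will move. The injection papers tempt me to predict a doubling or tripling, but a borrowed effect has to match species, strain, route, dose, duration, purine intake and sampling time. In chow-fed ICR mice, one to three days of our oral regimen can leave four-hour urate near saline levels, apparently because uricase is only partly inhibited. I will write down a ratio near one. Pairing the samples improves precision, but it cannot create an exposure.

I will propose adding 1.5 g/kg inosine to every dose. Even then I expect only about 120 µM, the bottom of the normal human range. A precursor is not always necessary, since oral potassium oxonate at 250 mg/kg daily for seven days can raise urate in male Kunming mice. That comes with kidney injury, though, which could carry into our second period.

The evidence is thin and laboratories disagree, so I need to check this here.

1. I will pilot saline, inhibitor, inosine and the combination, sampling around one, two, four and eight hours to catch any brief peak.
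2. I will start with a top standard near 300 µM (1 µg/mL is 5.95 µM), keep saline and inhibitor-only samples quantifiable, and adjust both ends afterward.
3. I will make fresh stock at about 0.5 mg/mL, since alkaline 5 mg/mL stocks can crystallize during long refrigeration.
4. I will dilute plasma immediately in ice-cold 5% perchloric acid and run it within a day.
5. I will compare metabolites under the combination with those under inhibitor alone, using inosine alone to flag the precursor's own effects.
6. I will confirm baseline before each new period, as plasma urate takes one to three days to settle.

If anyone wants tissue metabolites later, I must measure tissue urate too, because it can stay flat while plasma rises.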